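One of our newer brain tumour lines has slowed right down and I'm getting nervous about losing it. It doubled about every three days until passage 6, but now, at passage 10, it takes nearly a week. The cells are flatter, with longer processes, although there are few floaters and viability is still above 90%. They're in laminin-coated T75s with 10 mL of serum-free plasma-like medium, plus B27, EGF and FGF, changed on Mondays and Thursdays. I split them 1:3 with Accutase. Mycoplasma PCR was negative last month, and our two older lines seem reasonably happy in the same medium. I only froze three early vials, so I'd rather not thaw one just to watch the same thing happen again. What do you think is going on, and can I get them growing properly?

My best bet is that they're going quiescent or differentiating as nutrients and FGF run down between feeds, which is often recoverable. Sparse splitting could contribute, and senescence is the main alternative.

1. Give 15 to 20 mL every two days with fresh EGF and FGF, each at 20 ng/mL. Check glucose in Monday's spent medium.
2. Replate into a smaller flask on fresh laminin and split only 1:2.
3. Compare wells on this regime with wells in supplemented DMEM/F12 for two weeks. Recovery in both implicates feeding or density, while recovery only in DMEM/F12 implicates the medium.

If neither recovers and EdU labelling stays low, suspect senescence or overgrowth by non-tumour cells, and check for the tumour's mutations. Then thaw one vial into supplemented DMEM/F12 and bank more before switching.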